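A formulation scientist naturally assumes that simulated fed intestinal fluid represents a fed intestine. But it has one pH, and a monkey's gut spans a range. At the acidic end, one protective polymer hardly dissolves, probably letting its drug crystallize, so the standard test overpredicts absorption.

A microbiologist may likewise assume that the indole dose which shields normal bacteria from an antibiotic is right for testing mutants. Some mutants need more and others less, so their protection goes unnoticed. Both scientists have sampled one point of a curve and taken it for the whole.

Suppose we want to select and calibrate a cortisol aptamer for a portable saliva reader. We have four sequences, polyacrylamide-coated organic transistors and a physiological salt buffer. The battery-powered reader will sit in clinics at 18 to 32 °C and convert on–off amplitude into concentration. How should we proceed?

Notice that the surroundings will vary, and that our candidates needn't respond alike to that variation. A convenient test point will overrate some and underrate others. The clinics give us the gut's range, and the sequences give us the mutants' differing preferences. One bench calibration could leave a warm clinic reporting no cortisol in a sample full of it.

Here is what the analogies can't tell you. These gels sense a neutral steroid, evidently by capacitance, and the signal can pass through zero and reverse with temperature while the steroid remains bound. Temperature apparently changes how the aptamer refolds. So titrate three gels per sequence, beside nonspecific DNA, at 18, 21, 25, 30 and 32 °C. Take a stable blank and assign polarity at every temperature. Choose a sequence that never weakens badly or changes sign. If none qualifies, give the reader a thermostat set well away from the null.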